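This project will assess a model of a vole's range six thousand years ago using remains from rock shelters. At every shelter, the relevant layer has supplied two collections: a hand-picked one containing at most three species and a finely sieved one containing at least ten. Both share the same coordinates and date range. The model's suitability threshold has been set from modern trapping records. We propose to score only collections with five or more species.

We will retain the sieved collection from each shelter and score it as proposed. A richness minimum can depress specificity and AUC when it removes places predicted unsuitable and leaves absences concentrated in apparently good habitat. Here every shelter stays in the test with its prediction unchanged, so that shift cannot occur. The rule simply removes the less complete record of each place. We will report sensitivity, specificity and AUC in the ordinary way, together with the numbers of shelters with and without the vole.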